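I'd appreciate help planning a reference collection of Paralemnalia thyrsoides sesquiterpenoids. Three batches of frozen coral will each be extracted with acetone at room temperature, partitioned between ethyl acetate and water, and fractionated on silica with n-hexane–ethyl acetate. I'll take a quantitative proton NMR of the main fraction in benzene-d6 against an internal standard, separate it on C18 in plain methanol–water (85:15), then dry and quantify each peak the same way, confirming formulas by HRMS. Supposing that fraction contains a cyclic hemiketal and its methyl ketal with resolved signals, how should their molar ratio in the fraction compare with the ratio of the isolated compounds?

I'll follow both compounds from the coral. Acetone extraction, partitioning and silica could lose them unequally, but all of that precedes the first NMR, so it cannot affect this comparison. None of those steps uses methanol, so a methyl ketal seen in that spectrum exists before the C18 column. Benzene-d6 also avoids the trace acid that can develop in chloroform.

The step I'd question is the 85% methanol. A hemiketal can become its methyl ketal there, and the water could drive the reverse reaction. Both normally require acid to generate an oxocarbenium ion, however. Here the eluent has no acid modifier, the material has already passed through partitioning and silica, and column contact lasts roughly tens of minutes at room temperature. Residual silanols are weak catalysts under these conditions. To move a 1:1 ratio to 1.2:1, about 9% of one compound would have to convert, which seems unlikely for an ordinary cyclic hemiketal. It would take an unusually reactive structure, acid contamination or prolonged warm standing.

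Then I consider what gets left behind. The hemiketal can open reversibly to its hydroxy ketone, but that material isn't lost if I collect the whole peak and count any equilibrating forms consistently. Both compounds should elute well, with the hemiketal probably first. Oxygenated sesquiterpenoids of this size should survive gentle drying with small, similar losses, and the second quantitative NMR avoids counting residual solvent as product.

I expect the isolated molar ratio to match the ratio in the fraction, within integration and recovery error of roughly 5–10%, although both absolute amounts will be somewhat lower. Your procedure is sound as planned, and the spectrum taken before methanol exposure provides direct evidence that the methyl ketal was not simply created during reversed-phase purification.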